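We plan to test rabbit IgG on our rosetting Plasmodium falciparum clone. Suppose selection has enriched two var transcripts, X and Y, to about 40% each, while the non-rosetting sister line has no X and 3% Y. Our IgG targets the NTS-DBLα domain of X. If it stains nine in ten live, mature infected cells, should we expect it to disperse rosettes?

The usual fear is that the IgG won't recognise native protein, but live-cell staining would answer that. I am more troubled that Y seems to have been dropped for one imperfect comparison. Pass-or-fail screening sheds true cases that depart from the expected pattern. When drug sites are mapped with reactive analogues, a real site can fail the required competition test, perhaps because drug and analogue fit together.

Y may be such a reject, in which case your IgG will leave rosettes intact. Despite its exclusivity and staining, X could be a passenger. A few cultured lines appear to display two variants per cell, so selection would enrich both.

Make both NTS-DBLα domains now and measure erythrocyte binding at 100 µg/ml for an hour on ice. Raise anti-Y too, and compare both antibodies with irrelevant IgG at 0.1–100 µg/ml for an hour at 37°C. Call X a passenger only if both binding and disruption fail.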